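# Phasing Deletions in Single-Cell Genomes

Linkage to a nearby heterozygous SNP separates real deletions from amplification chimeras in single cells. The usual rule, borrowed from single-nucleotide variant calling, rejects any candidate with a reference-looking read on the deletion haplotype, and is expected to lose few true deletions. Instead, it loses about 30% of known, phaseable germline deletions.

This holds for deletions mostly under 100 bp in human neurons after multiple displacement amplification, with short reads at about 45× aligned by BWA-mem, where about a quarter of candidates are phaseable. The loss isn't established for somatic or kilobase-scale deletions, long reads, or other chemistries, aligners or depths.

One guess is that mismapping or mis-clipping makes deletion reads look like reference. Alternatively, template switching or base errors could give true reference reads the wrong SNP allele. The following steps work either way.

1. **Tolerate one violating read.** Allow one reference-looking read on the deletion haplotype, and no deletion-supporting reads on the other. This roughly halves the misses, to about 15%, but raises the false discovery rate.

2. **Control false calls in each cell.** Reject candidates if over 40% of phaseable supporting reads are inverted, or if germline heterozygous SNPs inside the deletion average over 10% minor-allele reads. Then use a fitted threshold, which is workable, though not known to beat a fixed one. For each supporting read count from two upward, divide the number of candidates by the number of phaseable positions with that coverage. Fit these rates as a constant for true deletions plus an exponential decay for errors. Take the lowest support threshold with an estimated false discovery rate under 10%. Check that the rates decay and the fit converges, and exclude cells that fail.

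3. **Validate the calls.** Amplicon sequencing of the same amplified DNA confirms about 85% of calls, but cannot exclude early chimeras. Where possible, also compare against unamplified DNA from a kindred clone. In fibroblasts, this confirms roughly nine in ten calls from the whole pipeline, though that figure rests on a single clone.

Before committing, measure recovery of known, phaseable germline deletions in a few of your own cells, allowing zero and then one violating read. Accuracy with more than one isn't established. If perfect linkage loses little, keep it. If allowing one read recovers substantially more, allow it and control false calls in each cell.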